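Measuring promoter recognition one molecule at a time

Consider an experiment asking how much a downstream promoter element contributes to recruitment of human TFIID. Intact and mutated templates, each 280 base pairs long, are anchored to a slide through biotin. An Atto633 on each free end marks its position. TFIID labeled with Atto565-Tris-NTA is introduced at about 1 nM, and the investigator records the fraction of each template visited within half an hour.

The position marker may itself be a binding site. Atto633 has been reported to interact with Atto565-Tris-NTA, producing events exactly where true binding is expected. Background measured between templates does not include them. If a fraction p truly binds and a fraction a independently shows artifacts, the observed fraction is p + (1 − p)a. A hypothetical a of 0.25 would turn 40% versus 4% into 55% versus 28%.

Moving the dye farther from the promoter leaves it accessible, and bleaching leaves its products attached. It should be cut away between mapping and protein addition.

1. Design the labeled primer with an NdeI site about six bases from its 5′ end, so that cleavage releases roughly ten nucleotides with the dye. Biotinylate the opposite primer.
2. Verify that each template is cut once, with the entire footprint and flanking DNA on the anchored side.
3. Immobilize both templates in one field, mapping after each loading to establish their identities. Include fiducial beads, and minimize bleaching so that later disappearance indicates cleavage.
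4. Digest without illumination or stage movement. Establish the enzyme amount and time in a pilot, following spot loss to a plateau beside a no-enzyme control. Removal can reach about 95%.
5. Wash away enzyme, fragments and digestion buffer. Image again, correct drift and exclude any template still fluorescent.
6. Begin acquisition, inject TFIID and score against the saved map. Derive the colocalization radius from measured offsets; precise registration can permit about 40 nm.
7. Stain a spare digested chamber to verify that the DNA remains tethered.

The evidence for the interaction is qualitative and concerns one dye pair on a polystyrene-coated surface. Its magnitude, mechanism and survival after bleaching are unestablished, although PEG would not be expected to prevent contact between dyes. Include the inexpensive site routinely, then test cut and uncut mutant templates with both labeled protein and free label. Where they agree, digestion is unnecessary.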